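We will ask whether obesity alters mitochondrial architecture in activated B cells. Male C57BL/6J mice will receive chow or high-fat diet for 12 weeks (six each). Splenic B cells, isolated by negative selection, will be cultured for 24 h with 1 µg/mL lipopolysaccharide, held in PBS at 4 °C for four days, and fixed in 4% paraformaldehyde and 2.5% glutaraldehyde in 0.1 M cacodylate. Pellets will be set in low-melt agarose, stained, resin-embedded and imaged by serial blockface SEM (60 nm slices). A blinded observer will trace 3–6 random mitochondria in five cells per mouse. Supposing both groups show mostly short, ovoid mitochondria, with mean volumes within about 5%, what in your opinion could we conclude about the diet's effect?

Mitochondrial shape reflects a balance of fission and fusion that can shift within minutes, so the images will mainly record the cells' condition shortly before fixation.

Culture and fixation could both alter that shape. However, 24 hours in lipopolysaccharide creates the activated state being studied, even if common medium softens some dietary differences. Aldehydes reach the interior of a suspended cell roughly 10 µm across within seconds, and 2.5% glutaraldehyde immobilises its structures within seconds to minutes. Modest shrinkage is plausible, but wholesale fragmentation from this fixative is unlikely.

The hold in PBS is a much larger disturbance. The cells spend 96 hours unfixed, four times the length of the culture, without glucose, amino acids or survival factors. Even if cooling slows metabolism by a rough factor of ten to twenty, that corresponds to about five to ten hours of warm starvation in cells with small reserves. Cooling also slows ion pumps more than passive leaks, so sodium, calcium and water accumulate, while microtubules disassemble within roughly an hour. Fusion needs GTP and a maintained membrane potential, and it fails as these decline. Mitochondria can fragment, round up and swell within hours, and many primary B cells will probably be dead or dying by day four. Splitting one tubule into three cuts mean volume by about two thirds, which is ample to overwrite a dietary difference of, say, 20 to 30%. Tracing only intact cells would then select for the hardiest survivors.

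Short, ovoid mitochondria with volumes within 5% would therefore most likely reflect storage damage shared by both groups, and would support no conclusion about whether diet affects architecture. The cells should be fixed immediately after the 24-hour culture, ideally with prewarmed fixative and a viability check on a parallel aliquot, and only then stored cold. Splitting one culture between immediate and delayed fixation would show the size of the artefact, but the diet comparison needs promptly fixed cells.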